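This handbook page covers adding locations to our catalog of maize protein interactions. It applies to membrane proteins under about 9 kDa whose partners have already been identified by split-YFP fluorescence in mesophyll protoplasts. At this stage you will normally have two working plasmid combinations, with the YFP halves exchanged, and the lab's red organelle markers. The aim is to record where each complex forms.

Run both plasmid combinations against every marker before entering a location. Both can fluoresce while labeling different organelles, so a single combination can leave the record incomplete.

1. Transfect the combinations in parallel, with negative and single-fluorophore controls. Three red markers require six test samples. Do not select by brightness or fragment size, because either half can interfere with targeting.

2. Retag the small protein at its other end, because exchanging halves never frees the tagged terminus.

3. Start with little DNA and vary the dose, because excess protein can reach additional compartments or aggregate.

4. Quantify overlap for each configuration in three protoplast preparations, because averaging configurations conceals their differences.

5. Image each partner alone with a complete fluorescent protein. Partner-dependent locations suggest recruitment, though reassembled YFP can trap complexes.

6. Enter conflicting locations with their configurations, and seek confirmation with untagged protein, because absence under one condition excludes nothing.

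Evidence on how often tags hide compartments is sparse, so log agreements too. Fusions already shown to localize and function normally need less checking.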